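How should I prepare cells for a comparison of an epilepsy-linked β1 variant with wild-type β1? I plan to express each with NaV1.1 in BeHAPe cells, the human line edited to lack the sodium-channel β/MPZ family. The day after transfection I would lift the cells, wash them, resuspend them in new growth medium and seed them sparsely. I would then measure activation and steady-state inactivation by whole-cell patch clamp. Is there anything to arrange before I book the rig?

**Best answer:** Yes, you need conditioned medium, and it takes over a week to make. BeHAPe cells resuspended in fresh medium develop membrane blebs that hinder gigaohm seals and leave them unusable for recording. In conditioned medium they stay smooth.

1. Grow a 100 mm dish of BeHAPe cells to confluence in IMDM with 10% fetal calf serum, then culture it for another week.
2. Collect the medium, filter it at 0.22 µm and keep it at 4 °C.
3. Transfect diploid cells and lift them with Versene, an EDTA solution, 24 hours later.
4. Wash and resuspend them in the conditioned medium.
5. Pass them straight through a 10 µm nylon mesh, pipette briefly and gently, and seed single cells on 35 mm dishes, still in conditioned medium.
6. Record 12–24 hours later. Take one dish at a time, inspect the membranes and aim to finish within 30 minutes in bath solution.

The medium matters most. The lifting reagent, mesh and timings are simply one routine that works.

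Treat both groups alike, because blebbing can persist when β subunits are put back. The likeliest source of the fragility is an unintended change picked up during editing, though a lasting cure on restoring the missing proteins would make me reconsider.

I also expect that pipetting shear adds to the blebbing. If blebs persist, split a culture in conditioned medium between ordinary trituration and mesh with gentle pipetting, then score blebs blind and count seals the next day. Repeatedly finding no difference would change my mind about shear. Heavy blebbing in both halves calls for a new stock or another line.

Even well-prepared BeHAPe cells yield recordings slowly. Start the medium now, and book plenty of sessions for after it is ready.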